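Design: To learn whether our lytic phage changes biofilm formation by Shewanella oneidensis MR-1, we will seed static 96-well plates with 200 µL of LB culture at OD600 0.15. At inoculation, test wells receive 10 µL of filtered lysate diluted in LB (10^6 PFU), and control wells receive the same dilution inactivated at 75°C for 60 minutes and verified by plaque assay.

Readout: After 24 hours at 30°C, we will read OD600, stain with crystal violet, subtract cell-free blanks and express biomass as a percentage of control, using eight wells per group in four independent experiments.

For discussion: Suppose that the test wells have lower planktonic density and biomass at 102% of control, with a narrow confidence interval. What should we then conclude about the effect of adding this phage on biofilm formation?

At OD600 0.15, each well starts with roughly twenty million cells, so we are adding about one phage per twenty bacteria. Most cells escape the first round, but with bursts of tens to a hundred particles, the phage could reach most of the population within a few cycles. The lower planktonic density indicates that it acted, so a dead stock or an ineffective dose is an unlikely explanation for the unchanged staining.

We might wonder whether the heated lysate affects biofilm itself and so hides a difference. Nothing in our design rules that out. The plaque assay shows that heating removed infectivity, but phage protein, DNA and bacterial debris remain, and they are present just as cells begin to attach. Dilution is no guarantee, because material can coat a surface or act as a signal at levels too low to matter as food. If heated stock raised biofilm by a third and live stock did about the same, we would get a precise result near 100% despite real stimulation. Our cell-free blanks could not reveal this, since they measure only background staining.

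Evidence that heated stock promotes biofilm is mixed between labs, so this is a risk to check in our own system. We should repeat the assay with a third group on each plate receiving 10 µL of plain LB, use that as the baseline, and report the live and heated stocks as separate treatments. Until then, we can say that the two stocks leave similar stainable biomass at 24 hours, but we cannot say that adding the phage has no effect.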